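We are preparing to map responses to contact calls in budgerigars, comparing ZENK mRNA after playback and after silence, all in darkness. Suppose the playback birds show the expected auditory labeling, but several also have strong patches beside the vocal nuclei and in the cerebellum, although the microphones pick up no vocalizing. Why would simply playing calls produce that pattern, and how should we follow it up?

The first thing to suspect is that those birds moved. Movement induces ZENK in parrots, as it does in songbirds, where hopping labels the cerebellum and tissue beside the song nuclei without any need for hearing or vision. Whenever playback changes movement, subtracting silent controls leaves both the sensory and the movement response.

Whether your calls stir budgerigars is the open part. Playback can make songbirds hop in the dark, but this may vary with species and setting, and sections alone cannot show that it happened in yours.

To find out, film about eight birds in infrared during 30 minutes of quiet and a matched 30 minutes of calls, and count movements blind. If calls change activity and a fraction p remain still, allow about n/p birds to keep n.

Then film both experimental groups, apply one stillness rule before viewing tissue, and examine movers separately. Accept a patch as hearing-responsive when awake, still listeners exceed still controls. For patches found only in movers, withhold judgment until you have added birds that move without playback.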